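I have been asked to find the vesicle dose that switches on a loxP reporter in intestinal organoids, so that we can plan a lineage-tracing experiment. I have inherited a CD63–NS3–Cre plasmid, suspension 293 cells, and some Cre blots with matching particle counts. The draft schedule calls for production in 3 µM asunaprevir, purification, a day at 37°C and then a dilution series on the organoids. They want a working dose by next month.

The dose will depend on how much Cre is free to reach a nucleus, so I have to start with production. That schedule would give me almost entirely anchored Cre. Purifying away the drug and warming the vesicles, even for three days, does not appreciably release it. Retained inhibitor might contribute, but drug-free vesicles stall too, so I cannot assume that better washing would help.

I will therefore leave asunaprevir out. NS3 seems to cut slowly enough that some fusion gets sorted first and cleaved afterward, all before isolation.

I will transfect the cells and keep them serum-free at 37°C for 48 hours. Alongside, I need a small 3 µM asunaprevir culture as my fusion marker and an unanchored Cre culture to confirm that passive loading is negligible. Differential centrifugation, iodixanol flotation and the PBS wash will all be at 4°C. Then the vesicles go straight to analysis or to −80°C.

Next I will probe cells and vesicles for Cre, looking for the released protein with its remaining tags and a fusion about 60 kDa heavier. My cleaved fraction is free signal divided by free plus fusion signal. For dosing, I also need free Cre per particle, since a well-cleaved batch could be nearly empty. The free band must survive proteinase K unless I add detergent. If it is faint, I will revise production or try a C-terminally cleaving DnaB mini-intein, which also needs to cleave before isolation.

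Only then can I titrate on organoids. Endosomal escape is a separate hurdle, so I will test with and without chloroquine, checking toxicity around 50 µM first.

The loading evidence is only representative Cre blots from one cell line, so I have no release threshold to aim for. Any shortcut involving drug withdrawal would need its own drug-free comparison and cleavage time course.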